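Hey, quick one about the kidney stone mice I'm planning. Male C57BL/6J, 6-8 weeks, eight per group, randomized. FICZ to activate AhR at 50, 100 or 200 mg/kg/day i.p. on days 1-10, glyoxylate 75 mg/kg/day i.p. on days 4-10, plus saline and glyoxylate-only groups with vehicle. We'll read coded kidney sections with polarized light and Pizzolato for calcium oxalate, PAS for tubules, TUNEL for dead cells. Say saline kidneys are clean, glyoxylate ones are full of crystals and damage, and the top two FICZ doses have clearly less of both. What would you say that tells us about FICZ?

The comparison assumes that FICZ and vehicle mice receive the same effective glyoxylate challenge. Both compounds enter the peritoneum, and 100 to 200 mg/kg is roughly 2.5 to 5 mg of poorly soluble FICZ per mouse, so a deposit or local irritation could occur that vehicle would not reproduce. To explain the result, however, it would have to block much of the glyoxylate uptake. Glyoxylate is small, water-soluble and readily absorbed, and largely undissolved FICZ is an unlikely trap for it.

Starting FICZ first could also reduce oxalate production or crystal formation, which might look like failed induction. But the randomized glyoxylate-only group shows that the challenge works, and fewer crystals after the same challenge is the very outcome a prevention experiment tests. It does leave open whether FICZ protects tubules directly or whether they suffer less because fewer crystals form.

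The doses matter for attribution too. FICZ activates AhR at far lower doses, often given in micrograms per kilogram, so the units and formulation deserve confirming. At the stated amounts, actions outside AhR are possible, although they would not undo the observed protection.

The result would show that FICZ at 100 and 200 mg/kg/day, begun before glyoxylate, reduces renal calcium oxalate deposition and the accompanying tubular injury and cell death in these male mice. It would not show clearance of existing stones, and attributing the protection to AhR would require its loss with an antagonist or knockout.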